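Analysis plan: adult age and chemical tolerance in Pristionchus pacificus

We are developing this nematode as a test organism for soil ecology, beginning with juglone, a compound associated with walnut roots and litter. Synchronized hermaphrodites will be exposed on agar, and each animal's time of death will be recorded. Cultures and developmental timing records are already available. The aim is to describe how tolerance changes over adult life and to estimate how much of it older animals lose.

**Ages.** The central design choice is to sample adult days 1, 3, 5, 8 and 12. In C. elegans, juglone resistance can peak near day 3, and day 1 adults can die sooner than day 12 adults. Comparing only the youngest and oldest groups could thus hide a substantial decline. That pattern rests on limited evidence, and laboratories differ, so a pilot will check its direction in Pristionchus. We will add later ages if tolerance has not begun falling.

**Predictions.** We provisionally expect an early peak on juglone and better survival of early adults than old adults under plate heat. Predicted time axes will remain schematic.

**Exposure.** Dose finding will begin at 240 µM juglone. Staggered cohorts, with hours since the final molt recorded, will enter a single fresh plate batch together. Each age will have at least three biological replicates of twenty animals, scored hourly.

**Reproduction.** Internal hatching can selectively kill reproductive adults. We will apply 25 µM FUdR from adulthood after confirming its suitability. Because the drug can affect survival, early juglone and heat comparisons will be repeated without it.

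**Primary estimate.** We will plot median survival against age for every replicate and calculate:

Fractional loss = 1 − (median at the oldest age ÷ median at the observed peak age).

Any rise from day 1 will be reported separately. Later runs will be reduced to day 3 and old adults only if the pilot peaks near day 3.

**Cross-checks.** The same ages will face chronic paraquat, piloted at 2–4 mM and scored daily, and heat, piloted at 37°C. Heat provides a ranking that does not require uptake. A reversal restricted to juglone will be classed as assay-specific.

**Interpretation.** Unexpected rankings will be rerun. Pumping and dye permeability will help assess exposure, but neither measures juglone uptake directly, and an early rise may reflect stronger defenses.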